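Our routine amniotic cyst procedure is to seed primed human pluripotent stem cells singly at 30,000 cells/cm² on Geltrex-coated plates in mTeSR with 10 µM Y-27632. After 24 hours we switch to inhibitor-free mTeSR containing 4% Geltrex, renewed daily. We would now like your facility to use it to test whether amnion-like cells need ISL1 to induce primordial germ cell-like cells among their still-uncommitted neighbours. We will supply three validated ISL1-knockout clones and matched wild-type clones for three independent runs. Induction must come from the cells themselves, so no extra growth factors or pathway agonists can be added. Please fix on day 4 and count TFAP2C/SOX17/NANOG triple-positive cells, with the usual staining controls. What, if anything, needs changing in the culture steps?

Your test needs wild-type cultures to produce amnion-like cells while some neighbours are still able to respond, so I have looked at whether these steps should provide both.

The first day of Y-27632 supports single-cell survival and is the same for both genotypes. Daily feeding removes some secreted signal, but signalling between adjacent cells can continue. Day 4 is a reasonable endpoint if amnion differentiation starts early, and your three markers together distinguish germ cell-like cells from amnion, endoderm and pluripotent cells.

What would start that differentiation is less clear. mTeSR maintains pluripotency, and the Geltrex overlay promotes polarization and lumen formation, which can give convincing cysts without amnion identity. Your routine use of the method suggests that amnion does form, but it does not tell us whether it forms soon enough. Competence for germ cell fate is transient, and your cells wait a full day for the overlay. Inducers might therefore appear only when their neighbours can no longer respond.

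That explanation is conjecture, and argument alone cannot show that one day matters. The evidence that it does is experimental, and so far limited. Cells overlaid the next day usually form amniotic or epiblast-like cysts with no germ cell-like cells, while cells overlaid shortly after attachment form mixed cysts with a small germ cell-like population. On your present schedule, an empty knockout well would say nothing about ISL1, because wild type would probably be empty too.

I would bring the 4% Geltrex forward to about 2 hours after seeding and include 10 µM Y-27632 until the usual 24-hour change. Your coating, density, daily feeding and day 4 count can all stay, and no agonist is needed. A small wild-type trial of the early and late overlays, stained for your three markers, will show whether your cells behave this way before we begin the three runs.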